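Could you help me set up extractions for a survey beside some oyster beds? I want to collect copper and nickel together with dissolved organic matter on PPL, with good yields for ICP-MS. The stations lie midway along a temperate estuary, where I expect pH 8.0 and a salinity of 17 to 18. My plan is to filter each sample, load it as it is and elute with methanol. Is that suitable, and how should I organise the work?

Your plan is suitable. Loading at natural pH costs yield in temperate river water, where acidifying to pH 2 roughly doubles copper and nickel recovery. Your samples, however, are mid-estuarine at a salinity of 17 to 18. In that water, natural pH recovers as much copper and nickel as acid does, or more.

Organise the work as follows.

1. Collect into acid-cleaned, well-rinsed bottles, and record pH and salinity with each sample. Time the sampling so that the tide gives you the water you intend.
2. Filter at 0.7 µm. Reserve a separate portion for total dissolved metals, and keep preservative acid out of the water you will extract.
3. Clean 200 mg PPL cartridges, condition them with methanol and rinse with ultrapure water, leaving no cleaning acid behind.
4. Load 500 mL of filtrate promptly at its own pH. Include replicates from a representative station to measure precision.
5. Rinse out the salt with unacidified ultrapure water, dry the sorbent and elute with about 1 mL of methanol.
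6. Take procedural blanks through the same steps, also without acidifying them before loading.
7. Evaporate the methanol, take up or digest the residue in clean nitric acid, and dilute for ICP-MS.
8. Subtract the blank from the amount of each metal in the extract and divide by the volume loaded. Dividing that concentration by the total dissolved concentration gives the fraction recovered.

This advice fits the two elements you named. Cobalt still gives better yields with acid in estuarine water, so it would need its own pH 2 portion if you ever added it. For the oyster bed survey, load the samples as they are and report copper and nickel extractable by PPL at natural pH.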